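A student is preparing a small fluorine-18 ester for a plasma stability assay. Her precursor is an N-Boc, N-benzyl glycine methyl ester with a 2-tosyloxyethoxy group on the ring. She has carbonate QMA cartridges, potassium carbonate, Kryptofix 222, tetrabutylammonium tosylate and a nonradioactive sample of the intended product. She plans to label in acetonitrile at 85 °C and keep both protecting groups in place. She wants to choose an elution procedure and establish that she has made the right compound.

**1. Most people would first try carbonate and Kryptofix with the existing precursor. Is that sensible here?**

Yes. The reason to hesitate with an amino acid ester is that heat and base can remove a proton from the alpha stereocenter and scramble its configuration. However, this is a glycine derivative. Its alpha carbon carries two hydrogens, and its substituents contain no stereocenter either. Removing and replacing an alpha proton returns the same achiral molecule, so she can proceed normally.

**2. What would have called for a different plan?**

An enolizable stereocenter, such as the one in L-tyrosine, would have done so. A Boc methyl ester of that kind is likely to finish nearly racemic with either hydroxide or tosylate. Tosylate dislodges basic anions from the cartridge, and its eluate is more basic after bicarbonate conditioning than after water alone. She would then favor an N-trityl tert-butyl ester and confirm the outcome by chiral HPLC, since support for that preference is limited. Her glycine compound needs neither measure.

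**3. How should she make and check her product?**

1. She prepares the cartridge by the laboratory's standard procedure and traps the fluoride.
2. She elutes with the usual potassium carbonate and Kryptofix solution in aqueous acetonitrile.
3. She dries the fluoride by repeated evaporation with acetonitrile, because water suppresses substitution and can hydrolyze the ester.
4. She adds precursor in anhydrous acetonitrile and heats at 85 °C, following conversion by radio-TLC.
5. She cools and dilutes the mixture, then isolates the product by reversed-phase HPLC.
6. She coinjects a sample with the nonradioactive reference to confirm identity. She calculates radiochemical purity as 100 times the product's radioactive peak area divided by the total radioactive peak area, and checks for free fluoride by radio-TLC.
7. She formulates the product for the plasma assay. There is no enantiomeric excess to report.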